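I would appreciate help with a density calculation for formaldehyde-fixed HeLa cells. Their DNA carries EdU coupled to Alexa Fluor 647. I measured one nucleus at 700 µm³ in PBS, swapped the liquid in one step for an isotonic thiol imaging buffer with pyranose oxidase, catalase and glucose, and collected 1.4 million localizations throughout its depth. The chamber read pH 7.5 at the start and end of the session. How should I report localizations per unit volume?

Divide the count by the volume you measured. That gives 1,400,000/700, or 2,000 localizations per µm³.

A buffer swap calls for a volume correction when it plunges fixed nuclei into acid, around pH 3.6, as can happen in preparations for YOYO-1 blinking. Such nuclei may lose roughly 40% of their volume within minutes. Your chamber stayed at pH 7.5, consistent with pyranose oxidase not acidifying the medium. That cause of shrinkage is absent, so you need neither a correction factor nor hours of gradual equilibration.

Proceed with the ordinary analysis. Correct drift, apply the same quality filters to every cell, and make sure the count includes only events inside the nuclear region whose volume you measured. Calculate a density for each nucleus and then summarize across nuclei and independent preparations.

In your methods, say that volumes came from PBS measurements, and give the imaging buffer, pH and acquisition length. Call the result a localization density, since one dye molecule can blink repeatedly and be counted more than once.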